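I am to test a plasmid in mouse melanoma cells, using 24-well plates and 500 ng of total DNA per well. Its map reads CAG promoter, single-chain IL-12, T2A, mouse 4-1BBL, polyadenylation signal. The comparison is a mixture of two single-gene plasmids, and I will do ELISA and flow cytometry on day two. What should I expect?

The combined plasmid makes a soluble export and a membrane-anchored protein consecutively, on the same ribosome. I shouldn't assume that they behave as they would apart, since whatever directs the first into the ER might affect how the second gets inserted.

IL-12 leads with a signal peptide. Behind it, 4-1BBL has to adopt a type II orientation, with its N-terminus in the cytosol. Whether that conflict is really the cause is unknown, but the outcome for this pair is a near-total loss of surface ligand. I therefore expect an ELISA in the same range as the mixture, and a flow plot close to background. I could easily blame my staining and pass the plasmid on its secretion.

I can see the appeal of the map, which keeps the ligand's binding end native. That is little use if the ligand isn't displayed, so I'll ask to put the membrane protein first. I want Kozak, full-length 4-1BBL with its own anchor and no stop codon, T2A, then IL-12 with the p40 signal peptide only. I'll check both products at 48 hours and follow with a co-culture, since the remnant may cost some potency.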